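A drug candidate that vanishes quickly in serum is easily written off as unstable. Yet aptamers, short nucleic acids that bind drug targets, can last a day in one human serum and under two hours in another, because sera differ in their degrading enzymes. What looks like a property of the specimen belongs partly to the particular supply in which it was tested.

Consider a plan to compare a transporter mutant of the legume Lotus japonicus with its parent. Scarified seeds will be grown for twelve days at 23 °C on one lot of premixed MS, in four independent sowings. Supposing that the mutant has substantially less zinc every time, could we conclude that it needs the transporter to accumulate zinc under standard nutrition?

All four sowings use a single version of the test environment. Their agreement cannot show whether the result depends on something unspecified in that version. The mutant takes the aptamer's place and the premix the serum's, so a defect confined to one product might be declared general. We could conclude only that the lines differ on this medium at this age.

Commercial MS can contain citrate, which is no part of the standard formula, and one product supplies 50 µM. In Arabidopsis, it can depress iron and bring out genotype differences in zinc. Whether Lotus responds similarly must be tested. Fortunately MS, unlike serum, can be assembled from individual salts. Make that the baseline, add 0, 50 and 100 µM citrate at pH 5.7, and compare zinc ratios with those on the premix. Claim a defect under standard nutrition only if it persists without citrate.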